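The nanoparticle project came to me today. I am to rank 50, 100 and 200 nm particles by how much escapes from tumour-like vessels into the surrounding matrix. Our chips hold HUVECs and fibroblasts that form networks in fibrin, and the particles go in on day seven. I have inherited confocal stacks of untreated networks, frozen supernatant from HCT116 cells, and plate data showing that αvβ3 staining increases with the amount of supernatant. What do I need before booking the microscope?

The natural move is to use half supernatant, or whichever dose stains brightest, but that much deforms networks until they perfuse erratically. A particle cannot leave a vessel it never entered, so my ranking would partly reflect which chips happened to be open. The plate data cannot warn me about that.

I will start at one-third. The chips get complete medium for 24 hours, then lose supplemental VEGF and FGF, as do the controls. From 48 hours, each 3 mL feed will be 1 mL supernatant plus 2 mL fresh medium carrying the other supplements at 1.5 times strength.

Support for that fraction is thin and comes from one cell line, so a pilot comes first. I will include one-quarter strength and a matched cell-free medium. I will also try keeping VEGF and FGF, with and without supernatant, since ordinary networks can perfuse that way.

I will take forward a condition that gives wide, tortuous vessels which consistently pass 70 kDa dextran on day seven. Every chip must pass that check before receiving particles.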